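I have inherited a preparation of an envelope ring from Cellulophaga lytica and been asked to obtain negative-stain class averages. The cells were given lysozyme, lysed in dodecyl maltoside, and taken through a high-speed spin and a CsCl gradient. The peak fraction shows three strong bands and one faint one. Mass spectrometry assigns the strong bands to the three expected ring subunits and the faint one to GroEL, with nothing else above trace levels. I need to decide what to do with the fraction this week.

A fraction like this contains whatever was large enough to pellet and then shared the ring's buoyant density. That sometimes includes pieces of cell wall. When lysozyme is given only to intact cells, peptidoglycan can apparently survive and carry a load of OmpA-like proteins through the whole purification. The sign would be several abundant contaminants with a peptidoglycan-binding domain, and I would then digest the resuspended high-speed pellet with lysozyme and EDTA and spin it down again.

Here, every strong band has been identified as a ring subunit. The only other band is GroEL, a cytoplasmic chaperonin that is large in its own right. There are no wall-bound proteins to release, so further digestion would cost material and warm the sample for little gain.

I will keep the preparation as it is. I will dilute it in buffer with 500 mM NaCl and 0.5% dodecyl maltoside, pellet and resuspend it to remove CsCl, and make grids. During classification I will set aside any GroEL barrels, whose top views also look like rings.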